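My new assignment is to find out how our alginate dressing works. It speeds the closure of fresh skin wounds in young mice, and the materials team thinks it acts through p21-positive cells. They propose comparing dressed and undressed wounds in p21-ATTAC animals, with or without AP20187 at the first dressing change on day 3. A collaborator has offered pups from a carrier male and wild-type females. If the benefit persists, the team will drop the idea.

The benefit could persist simply because we removed too few cells or removed them too late. Any carriers among those pups have one transgene copy. A lone 2 mg/kg injection can delay closure in homozygotes without measurably affecting heterozygotes, probably because caspase expression is too low.

I will therefore use the carriers as breeders. About a quarter of their offspring should be homozygous, so 32 experimental mice will take roughly 128 pups. I will select them with an assay for both inserted and empty loci and use them in all four groups.

The injection must also move to just before wounding. Injured skin begins making p21 from existing mRNA in about an hour and a half, and by day 3 the cells may have done their work.

I will compare the dressing's benefit with and without ablation on days 1–3, using areas relative to day 0 and including drug-treated wild types. Reports are inconsistent, and a dressing could alter the response, so I will verify depletion at 24 hours with separate dermal and epidermal counts of p21-stained cells.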